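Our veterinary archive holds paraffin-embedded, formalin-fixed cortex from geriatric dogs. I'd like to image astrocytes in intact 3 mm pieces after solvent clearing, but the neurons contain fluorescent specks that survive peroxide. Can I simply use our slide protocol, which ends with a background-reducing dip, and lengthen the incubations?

That final dip would reach tissue already carrying fluorophores. In cleared blocks, copper quenching at that stage suppresses labeling as well as lipofuscin, so move it ahead of the antibodies. After bleaching and washing, use 10 mM copper sulfate in 50 mM ammonium acetate, pH 5, for three hours in darkness. Wash in PBS for an hour twice, then overnight. The effect persists for weeks. This comes from human tissue, with mixed results elsewhere, so confirm on treated and untreated canine pieces, including no-primary controls, that specks fade while astrocytes stay bright.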